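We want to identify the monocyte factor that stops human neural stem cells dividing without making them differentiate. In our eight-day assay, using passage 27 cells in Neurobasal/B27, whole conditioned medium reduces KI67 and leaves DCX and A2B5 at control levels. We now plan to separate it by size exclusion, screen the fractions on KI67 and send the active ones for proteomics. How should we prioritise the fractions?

First check that the activity you plan to purify really spares differentiation. Neurobasal/B27 can conceal increases in both lineage markers, and passage 27 cells may have lost their A2B5 response. KI67 can fall despite both problems, so your screen could select a differentiation factor and mislabel it.

1. Recover a stock below passage 10 and test one unfractionated batch in KnockOut DMEM/F-12 alongside Neurobasal, supplementing both with 2% B27.
2. Apply 5%, 12.5% and 25% for eight days, including equally incubated cell-free controls at each dose and a known differentiation inducer.
3. Fit percent positive ~ conditioning × basal medium × dose + (1 | experiment) per marker, and inspect the interactions.
4. Screen fractions against buffer-matched blanks in young cells, using a base with consistent replicates and a working inducer. Read all three markers.

Prioritise fractions that lower KI67 without raising DCX or A2B5, and confirm them in a second responsive medium before proteomics. This masking has only exploratory support, which is why the pilot on your own line comes first.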